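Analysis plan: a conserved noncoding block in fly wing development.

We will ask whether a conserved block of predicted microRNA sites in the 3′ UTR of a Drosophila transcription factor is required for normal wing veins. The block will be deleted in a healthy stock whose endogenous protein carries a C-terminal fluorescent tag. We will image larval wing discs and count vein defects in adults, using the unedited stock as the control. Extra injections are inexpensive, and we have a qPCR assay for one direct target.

Every wing in this design comes from a fly that makes the factor as a fusion. A healthy stock shows that the fusion does enough at its usual dose, but an excess of it may do less harm than an excess of native protein. In C. elegans, C-terminal GFP on LIN-28 hides the developmental delay caused by losing both microRNA sites, although late larval fluorescence rises severalfold. A less potent protein is the likelier explanation, ahead of a shortfall of protein in the cells or stages that matter. We will check for similar masking in the fly as follows.

1. We will make the identical deletion in tagged and untagged flies and keep both parents, giving four genotypes raised at one temperature. This is the essential change.

2. We will score veins blind. The untagged mutant and its parent will be the primary comparison.

3. We will calculate expression as tagged mutant fluorescence divided by tagged parent fluorescence, matching larval stage and cell type.

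4. Since that ratio describes only the fusion, we will use RT-qPCR to check that the deletion changes mRNA by a similar factor in each background.

5. We will assay the direct target in both parents. Even a shift below twofold will count as a warning of lost activity, which normal protein abundance cannot rule out.

6. To judge the tagged stock for later use, we will compare the defects in the two mutants, measuring protein and target at the same stage and temperature. An equal, clear defect from a moderate allele will qualify the tag for vein scoring with alleles at least that strong. A milder defect with the tag will indicate masking. Agreement in a severe genotype alone will not qualify it, as a large excess can overwhelm masking.

We will call the block dispensable for vein formation under our conditions only if the untagged deletion flies have normal veins.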